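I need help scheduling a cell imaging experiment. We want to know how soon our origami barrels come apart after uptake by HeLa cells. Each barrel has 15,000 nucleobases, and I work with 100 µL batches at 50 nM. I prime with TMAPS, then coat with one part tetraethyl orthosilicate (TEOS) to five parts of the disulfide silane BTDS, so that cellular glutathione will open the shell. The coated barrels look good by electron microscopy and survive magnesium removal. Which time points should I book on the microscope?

Remake the coating before you book anything, because your present shell may never open. Even as the minor ingredient, TEOS can make a coating resist glutathione. It probably forms an uncleavable network before much of the slower, bulkier BTDS joins in. Barrels that persisted in cells would then look like a sign of poor access to glutathione, when the shell itself was responsible.

1. Calculate moles of silane as origami concentration × volume × nucleobases per origami × molar excess. Your batch contains 5 pmol of barrels, or 75 nmol of nucleobases.
2. Prime with a sixfold excess of TMAPS, which is 450 nmol.
3. Leave out TEOS entirely. Add undiluted BTDS at 125-fold excess, about 9.4 µmol, and rotate for four days. A few hours will not give protection.
4. Make a permanent control from a second primed batch, using a 15-fold excess of TEOS, about 1.1 µmol, for six hours.
5. Hold portions of each for three hours with or without fresh 10 mM glutathione, then wash. Include your old blend too. The evidence against blends is narrow, comes from crystals, and is not consistent between labs, so see how yours behaves.
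6. Move all portions, plus bare barrels, into magnesium-free Tris-acetate-EDTA for at least three hours. Examine them by gel or electron microscopy. This challenge matters because reduction can end protection while leaving silica behind.
7. Proceed when bare and reduced BTDS-only barrels fall apart while unreduced BTDS-only and TEOS barrels survive. If the new coating fails without reduction, raise the dose and time.
8. Run a pilot in cells with widely spaced times, such as 1, 4, 12 and 24 hours. Include the permanent control and BTDS-only barrels in cell-free medium.

Then book your main session around the interval in which the degradable barrels begin to differ from both controls.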